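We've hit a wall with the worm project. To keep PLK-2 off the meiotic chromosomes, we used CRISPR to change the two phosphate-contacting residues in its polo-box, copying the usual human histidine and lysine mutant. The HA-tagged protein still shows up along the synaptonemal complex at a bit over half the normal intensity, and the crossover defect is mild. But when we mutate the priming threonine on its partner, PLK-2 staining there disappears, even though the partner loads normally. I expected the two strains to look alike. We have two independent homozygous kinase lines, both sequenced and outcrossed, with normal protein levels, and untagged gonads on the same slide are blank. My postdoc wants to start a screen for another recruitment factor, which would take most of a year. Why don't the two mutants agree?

Most likely your polo-box mutant still docks, which would also explain the mild crossover defect. Those substitutions remove phosphate contacts but leave the rest of the binding groove, and densely packed sites along the synaptonemal complex could retain a weakened binder, though that needs testing for PLK-2. Mutating the threonine destroys the site itself.

Hold the screen and disrupt the groove too, by adding the equivalent of human W414F to your mutant. Check protein levels again, since this could disturb folding. I'd expect that allele to approach the threonine mutant.

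Meanwhile, cross the two existing strains. If the residual staining disappears, it depends on that same site. You can also titrate wild-type and mutant polo-box domains against phosphorylated, unphosphorylated and threonine-mutant partner peptides, ideally by fluorescence polarisation, since pull-down washes lose weak binders. Even undetectable peptide binding wouldn't rule out docking in the gonad, though.

Only if staining persists with the groove disrupted would I look for a bridging factor, starting with IP and mass spectrometry.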